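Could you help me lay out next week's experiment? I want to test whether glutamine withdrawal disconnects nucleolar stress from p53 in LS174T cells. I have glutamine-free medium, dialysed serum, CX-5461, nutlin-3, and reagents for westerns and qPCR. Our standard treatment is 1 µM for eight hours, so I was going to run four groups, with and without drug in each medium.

Your design needs a dose range in the deprived medium. Without glutamine, 1 µM can leave pre-rRNA untouched and p53 flat, although uL5 and uL18 are still being synthesised. Four groups could thus suggest a disconnected pathway that was never stimulated.

1. Precondition for about 16 hours with either no glutamine or 4 mM, using the same dialysed serum throughout.

2. Treat each set for eight hours with vehicle or 1, 3, 6 or 10 µM CX-5461. Keep the 10 µM group even if plates run short, because it can restore both responses. That figure has narrow support, and your line and serum may need a different amount.

3. Include nutlin-3 in both media. It should raise p53 regardless of glutamine.

4. Harvest without refeeding. Blot p53 and quantify pre-rRNA with primers in the 5′ external transcribed spacer, normalising within each medium to its vehicle.

5. Read the two measurements together. Your working dose is the lowest that reduces pre-rRNA and increases p53. If neither moves, suspect inadequate dosing. If pre-rRNA falls while p53 stays flat, you have grounds to pursue a disconnection.

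6. Confirm reduced transcription by nascent RNA labelling, since abundance equals synthesis rate multiplied by lifetime. If the assays disagree, add 20 µM actinomycin D, sample over an hour, and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

7. Establish where any recovered p53 signal comes from. Because CX-5461 also hits topoisomerase II, measure γH2AX, see whether uL5/uL18 knockdown abolishes induction, and compare BMH-21 after giving it its own titration.

If a higher dose restores both readouts and passes these controls, conclude that the pathway remains connected but takes more drug to engage. Restrict that conclusion to culture, as higher dosing cannot be assumed to restore p53 in tumours.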